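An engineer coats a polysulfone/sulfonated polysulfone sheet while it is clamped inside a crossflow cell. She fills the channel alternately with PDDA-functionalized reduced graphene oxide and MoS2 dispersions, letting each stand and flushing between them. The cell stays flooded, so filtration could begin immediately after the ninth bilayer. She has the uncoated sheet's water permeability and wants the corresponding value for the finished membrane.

Measured permeability is volume/(area × time × pressure), and it reflects the support plus whatever coating remains. A continuously wet coating can detach, so the reading may partly describe exposed support.

Removing some water improves adhesion, probably by tightening contact, whereas removing all of it collapses support pores. It follows that drying should be partial. Unclamp the rinsed sheet, give it 10 minutes at 60 °C, and only then reflood it. With nanosheet spacers, roughly four fifths of the permeability should remain. Adhesion evidence is limited, so inspect a soaked spare for bare patches.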